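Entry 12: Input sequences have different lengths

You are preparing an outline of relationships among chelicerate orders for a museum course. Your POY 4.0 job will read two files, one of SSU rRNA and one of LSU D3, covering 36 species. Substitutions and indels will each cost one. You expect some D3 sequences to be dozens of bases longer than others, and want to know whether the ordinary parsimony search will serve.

Diagnosis: Length variation is normal in these genes, and direct optimization is designed to accept unaligned sequences. This job needs no repair.

The case that needs extra preparation is a search combining such sequences with a morphological matrix. There, replacing the matrix can change both the implied alignment and the topology, and a clade uniting several orders can be lost even with equal costs. The default for those searches is to lock the positions aligned by secondary structure and optimize just the uncertain regions.

Your two files contain only rRNA, so there is no matrix to influence the outcome. Your costs are also equal, and your question concerns chelicerate orders. Under those conditions, searches with and without structural constraints recover largely the same relationships. The full structural protocol does make molecular searches roughly nine times faster, but you would first have to prepare the structural alignment.

Procedure:

1. Check that taxon labels match between the files, that all sequences have the same orientation, and that they cover comparable parts of each gene.

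2. Read both genes as unaligned sequences and designate the outgroup.

3. Confirm that transitions, transversions and indels each cost one, with no additional charge for opening a gap.

4. Build trees from multiple random addition sequences and apply branch swapping. Continue until independent searches repeatedly reach the same best cost.

5. Retain all the shortest trees and compute their strict consensus.

6. Calculate support, such as Bremer values, so that the class can see which branches are weak.

7. Save the script and state in the figure caption that the tree comes from rRNA alone under equal costs.

Resolution: Run the ordinary unconstrained search and use its consensus as the course outline.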